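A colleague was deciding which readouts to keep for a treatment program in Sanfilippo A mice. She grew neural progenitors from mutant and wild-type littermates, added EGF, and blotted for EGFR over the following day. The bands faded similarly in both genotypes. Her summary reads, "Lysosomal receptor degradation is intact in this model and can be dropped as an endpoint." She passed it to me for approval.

The blots support only normal EGFR degradation in progenitors. Storage disease can spare EGFR yet stall another receptor, and the defect may emerge only after differentiation. Whether these mice behave that way needs testing.

Before dropping the endpoint, prepare wild-type, mutant and enzyme-treated mutant neurons. Follow EGFR alongside the raft-dependent coxsackievirus and adenovirus receptor (CAR), triggered in separate wells with canine adenovirus type 2 fiber knob protein. Divide each actin-normalized band by its starting value. If only CAR persists in mutants, report a cargo-selective defect and judge treatment by whether CAR loss returns.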